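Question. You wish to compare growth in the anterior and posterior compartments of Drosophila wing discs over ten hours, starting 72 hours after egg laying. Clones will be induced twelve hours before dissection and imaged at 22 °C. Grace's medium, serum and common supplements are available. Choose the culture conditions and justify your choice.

Model answer. This is a lengthy culture of an early stage, whereas the established conditions suit later ones. Such a mismatch can slow growth unnoticed, possibly because excised tissue no longer has a body to eliminate inhibitory metabolites. These discs are probably restrained by adenosine, which larvae break down. Both compartments could then slow, obscuring a real difference.

I would use Grace's buffered with 5 mM Bis-Tris at pH 6.6–6.7, with 5% serum and antibiotics. On the day, I would add 20 nM 20-hydroxyecdysone and 8.3 ng/ml adenosine deaminase, which qualitative experience suggests improves long cultures of young discs. I would omit methoprene, as it is reported to be unhelpful. Should hourly growth rates fall away, I would test siblings with and without the enzyme before invoking insulin shortage or a built-in limit.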